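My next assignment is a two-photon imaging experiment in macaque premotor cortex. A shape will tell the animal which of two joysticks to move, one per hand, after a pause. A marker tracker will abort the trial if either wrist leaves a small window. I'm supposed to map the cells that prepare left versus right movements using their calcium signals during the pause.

Staying inside a window doesn't mean a wrist behaves identically under both instructions. With video monitoring of delayed grasps, movements below threshold can disclose the cued hand. I have only a single macaque's precedent for that, and no assurance that it carries over to markers and joysticks. Still, if our animals do it, some apparent preparation might reflect movement.

I need the full marker coordinates saved, since abort flags can't answer this. I'll subtract positions measured before the shape appears. Then, animal by animal, I'll predict the instruction from accepted trajectories throughout cue and pause, using a cross-validated linear classifier with shuffled labels as my benchmark.

If real labels reliably score higher, I'll rebuild the map twice, once from left and right trials with matching motion and once from equally many random trials. Cells that lose selectivity only in the matched map get marked as movement-linked, while those retaining it remain cue or selection candidates. If motion scores like the shuffles, I'll go ahead with the preparation map.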